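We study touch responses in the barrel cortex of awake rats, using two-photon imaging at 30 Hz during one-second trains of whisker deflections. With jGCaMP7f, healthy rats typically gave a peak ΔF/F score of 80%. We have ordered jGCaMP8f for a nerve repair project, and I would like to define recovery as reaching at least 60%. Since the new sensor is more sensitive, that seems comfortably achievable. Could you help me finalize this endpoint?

Hold off on 60%, because even uninjured rats might miss it. Greater sensitivity to one spike does not guarantee larger peaks during a train. Short-lived signals slip between frames and probably sum less. For gratings imaged at 30 Hz in anaesthetized mice, peaks relative to jGCaMP7f are around 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. Awake rats and whisker trains need their own ratio.

Start by imaging uninjured jGCaMP8f rats with your exact deflection train and frame rate. Process these and the old recordings alike, including neuropil subtraction, baseline and trial count. Choose responsive cells by one-way ANOVA at P < 0.01 for an increase, dropping any ΔF/F minimum.

Divide the new healthy score by 80% to obtain your conversion factor. Then define recovery from the rat-to-rat spread of those new controls.

To see what sampling costs you, record a narrow field near 120 Hz and compare its peaks with those from every fourth frame. Treat blank periods likewise, as noise raises maxima. Faster scanning may recover only part of any shortfall.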